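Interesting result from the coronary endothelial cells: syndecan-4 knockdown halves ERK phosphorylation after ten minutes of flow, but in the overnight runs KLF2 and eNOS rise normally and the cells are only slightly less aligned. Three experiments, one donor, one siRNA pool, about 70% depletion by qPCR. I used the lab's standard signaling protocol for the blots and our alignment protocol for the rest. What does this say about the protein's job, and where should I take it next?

Syndecan-4 may tune the early response to flow while being less important for long-term adaptation, but compare your two protocols before concluding that. Signaling protocols usually involve serum starvation, whereas alignment runs usually use complete medium. If yours do, time and medium changed together, and abundant growth factors could be bypassing a co-receptor that matters when ligand is scarce.

Normal KLF2 and eNOS are also compatible with reduced ERK1/2 activation, since their induction runs mainly through MEK5 and ERK5. And 70% mRNA depletion may leave enough protein for the slower responses.

I would next run control and knockdown cells in both media at the same shear and on the same coating. Collect static, 5, 10, 30 and 60 minute samples for phospho-ERK and total ERK, plus an overnight endpoint, using 1 to 2% serum if full starvation is poorly tolerated. A defect that disappears in complete medium suggests a sensitizing role, a shifted peak suggests altered kinetics, and an early defect in both media suggests an ERK-specific contribution.

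Before building on it, confirm with two individual siRNAs or a rescue, measure surface protein, and add two donors. Score alignment blind at 4, 8 and 16 hours, measuring orientation separately from elongation. Syndecan-4 has been linked to sensing flow direction, so that small defect deserves a CRISPR knockout if it persists.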